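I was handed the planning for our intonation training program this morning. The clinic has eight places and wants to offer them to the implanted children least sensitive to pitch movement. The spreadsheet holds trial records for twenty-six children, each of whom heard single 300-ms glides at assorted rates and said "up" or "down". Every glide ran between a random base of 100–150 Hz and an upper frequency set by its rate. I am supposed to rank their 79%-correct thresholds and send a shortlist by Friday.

My ranking could end up selecting children for their answering habits. Listeners tend to say "up" to anything high, however the base is randomized. Our steepest falls start highest, so a sensitive child could miss them and appear to need training.

I will first plot each child's accuracy against base frequency and rate, keeping directions apart. Opposite slopes against base, or falls getting worse as they steepen, would reveal this habit. A constant bias term cannot absorb something that changes with the stimulus.

The 79% criterion also sits too near many children's plateaus. I will fit a Weibull curve of log rate per direction, with a loose lapse prior of 0 ± 30%, and find where the inverse-normal transforms of the two proportions sum to d′ = 0.77. Curves that never cross get marked unmeasurable. Values around 2.5 octaves/s are ordinary with implants.

That lower criterion should give a usable provisional list, although support for it is thin. Before places are assigned, I will retest biased, borderline and unmeasurable children with a reference followed by its copy and reversal in random order. They will pick the different one, and because all three share one frequency range, height should barely matter.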